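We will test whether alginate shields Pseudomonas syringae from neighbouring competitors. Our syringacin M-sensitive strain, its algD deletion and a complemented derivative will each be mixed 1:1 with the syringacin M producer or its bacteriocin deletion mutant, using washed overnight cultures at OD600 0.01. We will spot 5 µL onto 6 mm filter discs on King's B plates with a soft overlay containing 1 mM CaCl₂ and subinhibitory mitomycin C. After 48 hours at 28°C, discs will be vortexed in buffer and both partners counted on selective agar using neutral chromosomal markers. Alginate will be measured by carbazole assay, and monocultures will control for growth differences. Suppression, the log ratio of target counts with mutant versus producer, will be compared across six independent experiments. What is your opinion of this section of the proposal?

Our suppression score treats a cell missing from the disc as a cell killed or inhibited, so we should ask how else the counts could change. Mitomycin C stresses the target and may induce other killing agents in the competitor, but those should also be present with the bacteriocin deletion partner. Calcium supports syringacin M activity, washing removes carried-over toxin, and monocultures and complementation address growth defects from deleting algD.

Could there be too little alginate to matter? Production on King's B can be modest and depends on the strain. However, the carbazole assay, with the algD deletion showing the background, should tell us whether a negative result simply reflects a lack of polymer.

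Could a negative result instead mean that the toxin never left the producer? We rely on mitomycin C, but inducing a gene need not release its product, and our controls would not identify that failure. Monocultures would grow normally, carbazole would confirm alginate, and complementation would restore it. The bacteriocin deletion would match the producer without telling us why, and six experiments would simply repeat that result.

Whether release really fails is something only experiments on syringacin M can tell us, and the evidence is narrow. Mitomycin C raises transcription without producing suppression, whereas drying frees the protein and suppression follows regrowth. Our permanently moist discs would probably leave alginate untested.

Let's drop mitomycin C and dry the 16-hour co-cultures for four hours at room temperature and about 33% humidity, over saturated MgCl₂. We then regrow them, unrinsed, on fresh calcium overlays until hour 48. With undried discs alongside, we should see suppression of the algD deletion only after drying.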